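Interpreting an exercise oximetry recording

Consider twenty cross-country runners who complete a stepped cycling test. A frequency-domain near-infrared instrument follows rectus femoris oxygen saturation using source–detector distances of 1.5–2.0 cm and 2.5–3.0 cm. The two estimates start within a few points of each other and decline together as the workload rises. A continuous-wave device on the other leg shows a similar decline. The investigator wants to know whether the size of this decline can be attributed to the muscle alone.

Measurements that share a bias can agree closely. Here both distances and both instruments look through subcutaneous fat, so neither comparison answers the question.

Multi-distance instruments do reject some superficial effects. Pigment shifts the intercept of log amplitude against distance while leaving the slope almost untouched. Fat, however, is thick enough to form part of the tissue being measured, even in runners. Its saturation is close to muscle's at rest and moves less during work, which can flatten every trace together.

The most informative evidence comes from differences between people. Begin by measuring each runner's adipose thickness under the probe. For each distance pair, sum the oxygenated and deoxygenated signals, which include myoglobin, and find the saturation:

HbT = HbO + HbR

SmO2 = 100 × HbO/HbT

Take the fall from the lightest stage to exhaustion, since the transition out of rest may alter tissue shape as well as perfusion. Then compare the totals:

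HbT difference (%) = 100 × (HbT_long − HbT_short)/HbT_short

Because fat contains less hemoglobin than muscle, an excess at the longer distances points to layered tissue. Finally, plot the runners individually and fit a line for each pair:

fall = a + b × thickness

Quote b with its confidence interval. Smaller falls under thicker fat support dilution, provided sex or fitness does not explain the trend. An absent trend proves little when participants are few or their thicknesses span a narrow range.

Where the dependence appears, the falls are probably attenuated, and comparisons between runners or groups must allow for thickness. Where thickness was never measured, fat's contribution remains unknown. Matching traces show only that choosing between these distances made little difference.

This approach rests on modest correlational evidence from one muscle. It does not establish how much desaturation is missed, and other sites or more widely spaced detectors require their own assessment.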